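Read hastily, strong phosphorylation of the signalling protein STAT6 says that a donor's B cells respond well to the cytokine IL-13. But some donors make plenty of a shortened receptor that fires this first signal and damps what follows. By the next day, their cells may have done very little.

My reading on fruit flies has a similar twist. Cones of actin travel along bundles of developing sperm, wrapping each in its own membrane. In mutants they can travel normally and leave sperm unwrapped, as electron microscopy reveals. Each observation is accurate, but stops short of the event that counts.

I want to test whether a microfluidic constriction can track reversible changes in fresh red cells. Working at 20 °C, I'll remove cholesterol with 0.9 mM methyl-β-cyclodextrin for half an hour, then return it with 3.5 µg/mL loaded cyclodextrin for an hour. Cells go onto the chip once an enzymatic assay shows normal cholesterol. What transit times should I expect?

I would be certifying these cells on the first stage of their repair. A first stage can succeed while later ones fail, so the error runs towards optimism. Cholesterol arriving is my phosphorylation or my moving cone, and rebuilding the membrane's arrangement is the unobserved remainder. I suspect transit will stay slow, and I could wrongly blame the chip for missing a recovery.

For the chip that's only a prediction. With fine filters, it is known that this regimen leaves cells passing poorly despite full cholesterol content, and their cholesterol-enriched rim domains don't return. I'll therefore stain live aliquots from all three conditions with 0.55 µM mCherry-D4, a cholesterol probe, for 25 minutes at 20 °C. On confocal images I'll count domains at the rim and centre, and write "restored" only if number and position, as well as content, match that donor's untreated cells.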